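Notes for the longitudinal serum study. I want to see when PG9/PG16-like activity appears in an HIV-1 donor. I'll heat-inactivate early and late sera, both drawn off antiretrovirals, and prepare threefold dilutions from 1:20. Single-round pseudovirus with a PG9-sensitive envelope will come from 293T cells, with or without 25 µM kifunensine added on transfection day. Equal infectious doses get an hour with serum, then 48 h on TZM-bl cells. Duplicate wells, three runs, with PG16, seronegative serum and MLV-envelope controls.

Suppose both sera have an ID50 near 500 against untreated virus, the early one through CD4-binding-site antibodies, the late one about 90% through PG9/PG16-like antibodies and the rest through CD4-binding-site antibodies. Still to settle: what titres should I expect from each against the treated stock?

I'll start with whether the drug acts soon enough and lasts. Kifunensine inhibits mannosidase I at submicromolar concentrations, so 25 µM is a large excess, and it isn't consumed. It should enter cells within hours, while most Env is made a day or two after transfection. Nearly all Env should therefore carry untrimmed, mostly Man9 glycans, which disrupt PG9/PG16 recognition while largely sparing the CD4-binding site.

Could antibody run out? If treatment lowers infectivity, equal infectious doses will contain more particles. At 1:500, serum supplies roughly 20 µg/mL IgG, or 130 nM. If roughly 0.1–1% is relevant antibody, I have 0.1–1 nM against Env probably in the low picomolar range. I'd need tens of times more Env to deplete that appreciably, so a few-fold adjustment shouldn't matter.

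Could the remaining activity fall below my first dilution? Assuming roughly additive contributions, the late titre comprises 450 from PG9/PG16-like antibodies and 50 from CD4-binding-site antibodies. Losing the first leaves 50. Weakening it a hundredfold leaves about 55, and weakening it only tenfold leaves about 95. With a titre of 50 and a slope near one, I'd see roughly 70% neutralization at 1:20, 45% at 1:60 and 20% at 1:180. The midpoint is bracketed, though close enough to the bottom of the range that I'll read it alongside the seronegative and MLV backgrounds.

So against the treated stock I expect the early serum to stay near 500, within about twofold, and the late serum to fall about tenfold, to roughly 50. PG16 itself should lose most or all of its activity, confirming that the treatment worked. That contrast would support PG9/PG16-like activity becoming dominant between the two draws.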